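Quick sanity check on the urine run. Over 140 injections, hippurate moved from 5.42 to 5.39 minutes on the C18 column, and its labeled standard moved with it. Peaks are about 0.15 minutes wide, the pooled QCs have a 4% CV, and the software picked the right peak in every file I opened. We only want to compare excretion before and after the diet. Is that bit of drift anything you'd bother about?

No, I wouldn't bother about it. A shift of 0.03 minutes is under two seconds, about a fifth of your peak width, and quite ordinary over 140 urine injections. The labeled standard moved with the analyte, the right peak is being picked, and a 4% QC CV is very good. There is no need to realign or rerun anything.

Go ahead with the comparison, using the ratio of hippurate to its labeled standard, or concentrations if you ran a calibration curve. If you have timed or 24-hour collections, multiply concentration by urine volume to get the amount excreted. For spot samples, normalize to creatinine, since differences in hydration will be far larger than your analytical variation. Specific gravity or osmolality is the better choice if the diet substantially changed meat intake, which itself affects creatinine excretion.

Assuming the same subjects gave both samples, use a paired t-test on log-transformed values and report the fold change with its 95% confidence interval. A plot joining each subject's before and after values will show how consistent the response is. If you have diet records, keep them handy when you interpret it, because coffee, tea, fruit and benzoate preservatives all raise hippurate and often explain the odd person who goes the other way.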